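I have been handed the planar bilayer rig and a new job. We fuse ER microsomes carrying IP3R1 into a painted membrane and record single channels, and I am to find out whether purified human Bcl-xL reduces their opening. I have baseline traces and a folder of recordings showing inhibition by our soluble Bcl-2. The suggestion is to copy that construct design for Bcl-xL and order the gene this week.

Copying that design would delete the C-terminal membrane anchor. Purified Bcl-2 inhibits without it, but Bcl-xL appears to need it, so I could record a false negative. I'll order residues 1–233 and check the product's intact mass, since bacteria can clip the tail without an obvious gel shift. Next I'll confirm that tens of nanomolar suppress Bax-driven dye release from liposomes. A melting curve won't do, because anchorless protein can be more stable yet inactive at these doses. The channel evidence is thin, so I'll run the truncation alongside for comparison.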